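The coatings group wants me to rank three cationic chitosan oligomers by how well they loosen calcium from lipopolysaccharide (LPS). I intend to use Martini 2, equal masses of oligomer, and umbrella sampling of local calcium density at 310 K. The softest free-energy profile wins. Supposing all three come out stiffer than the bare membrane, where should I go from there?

A ranking like this treats the host as the same material under every candidate, even while I force its composition to change. If the forcing can solidify the host, and each candidate shifts that threshold, my scores may partly rank the thresholds. Nothing in the shape of a smooth curve would tell me.

There is a precedent in this force field. Taking calcium from an LPS patch can immobilise its sugars, ions and water, and colistin makes that happen after a smaller loss. This may explain why colistin stiffens the coarse-grained profile, while sparse atomistic evidence suggests slight softening. Whether chitosan acts similarly is unknown to me. If so, I might discard a useful oligomer because it freezes the model.

Before trying new candidates, then, I'll locate any freezing onset for each oligomer and for the bare membrane. Every window gets three lateral density maps, for calcium, LPS core and headgroup water, each averaged over its closing microsecond. Beside them I'll plot mean phosphate root mean square fluctuation against calcium density, taking the unbiased bare membrane as normal. An onset should show as falling fluctuations together with sharpening maps. I'll rank only where all four systems are mobile, and since that restriction isn't a validated correction, I'll check the direction atomistically with and without the leading oligomer.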